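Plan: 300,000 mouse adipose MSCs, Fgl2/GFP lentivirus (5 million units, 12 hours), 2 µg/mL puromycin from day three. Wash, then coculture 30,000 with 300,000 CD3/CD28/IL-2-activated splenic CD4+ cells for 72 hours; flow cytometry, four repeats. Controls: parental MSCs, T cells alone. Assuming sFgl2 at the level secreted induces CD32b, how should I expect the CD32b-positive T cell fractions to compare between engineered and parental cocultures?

Your engineered MSCs differ from the parental cells in having met virus, GFP and puromycin as well as Fgl2. A dose of roughly 17 units per cell can provoke a transient innate response, and selection can stress MSCs or enrich a subpopulation, altering their cytokine output. To overturn the comparison, though, those changes would have to cancel the induction by sFgl2 or supply a comparable induction themselves. The exposure ends days before coculture, transduced MSCs generally keep their immunomodulatory behaviour, and there is no particular reason to expect a strong effect on T cell CD32b. A GFP-only vector taken through the same selection would tighten the attribution, but I would not expect it to change the direction.

Puromycin and residual virus could also reach the T cells, which have no resistance to the drug. However, washing and replating should dilute 2 µg/mL by roughly a hundredfold or more, well below an inhibitory level, and the resistant MSCs inactivate the drug. Little infectious virus should remain after days at 37°C and several medium changes. Neither is a likely source of trouble.

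The staining reagents deserve a thought because CD32b is itself an Fc receptor. The usual anti-CD16/32 Fc block can occupy the epitope you want to measure, so omit it or use a detection clone known not to compete. Bound sFgl2 or activating antibody would have to mask most of the induced receptor through the staining washes to hide the increase, which seems unlikely. Gating on live, single, CD4-positive cells will keep MSCs and their conjugates out of the count.

Given your assumption, expect a higher CD32b-positive fraction among CD4+ cells in the engineered cocultures than in the parental ones. Parental cocultures may sit at or somewhat above T cells alone, because MSCs have effects of their own. The size of the increase cannot be predicted from these details, and the positive cells may well remain a minority.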